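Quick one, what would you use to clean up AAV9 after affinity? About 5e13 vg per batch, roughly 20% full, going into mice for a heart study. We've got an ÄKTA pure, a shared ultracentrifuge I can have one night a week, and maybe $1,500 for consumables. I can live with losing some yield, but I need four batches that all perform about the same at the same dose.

I'd use an iodixanol step gradient. It fits your weekly slot and budget, and needs little development. AAV9 binds anion exchangers weakly, and getting a reproducible empty/full separation could cost you a batch or two.

Neutralize the affinity eluate promptly and split each batch between two 39 mL sealed tubes, layered with about 8, 6, 5 and 5 mL of 15, 25, 40 and 60% iodixanol. Include 1 M NaCl in the 15% layer and phenol red in the 25 and 60% layers. Spin in a Type 70 Ti or equivalent at about 350,000 × g for 2 hours at 18 °C, within your tubes' rating. Puncture just below the 40/60 interface and take about 3 mL, staying well clear of the 25/40 interface, where the empties collect. On the first run, collect 0.5 mL fractions and compare genome titer with capsid protein to set your cut, then keep it fixed.

Exchange thoroughly into PBS with an extra 200 mM NaCl and 0.001% poloxamer 188 using a 100 kDa centrifugal filter, diluting first because iodixanol is viscous. Sterile filter and freeze single-use aliquots at −80 °C. Plan on roughly 50 to 70% recovery and perhaps 60 to 80% full.

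If you need over 90% full, use your night for a CsCl equilibrium spin, accepting more handling and dialysis. A 1 mL Q monolith with a shallow salt gradient at pH 9 to 9.5 becomes the better choice if you expect many more batches or lose centrifuge access. In that case, start with a high-resolution version and 2 mM MgCl2 in both buffers, and exclude any peak after the main full one. Those late capsids have an exposed VP1 N-terminus, which density gradients don't select against. They may be less potent, but that is uncertain for AAV9, so I wouldn't switch methods for it.

For consistency, the best trick is to pool all four purified batches and aliquot them as one lot, if the study allows. Otherwise, use the same plasmid preps and spread each batch evenly across treatment groups. Either way, titer them together in one ddPCR run and check purity, percent full and endotoxin before dosing, since titer error alone can make matched batches look different.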